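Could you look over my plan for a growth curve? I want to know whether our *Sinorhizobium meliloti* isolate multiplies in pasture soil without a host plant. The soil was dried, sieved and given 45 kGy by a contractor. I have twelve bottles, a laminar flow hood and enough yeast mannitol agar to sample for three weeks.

The usual approach is to work aseptically and count every colony as your isolate, but irradiation can leave survivors that multiply once the soil is wet. Your hood cannot remove them.

First, rewet and incubate some soil, plate it at intervals and keep the plates at least a week. If anything grows, autoclave all the filled bottles and retest. Then reserve three bottles as uninoculated controls, plating them at every sampling through week three, and check each colony type by strain-specific PCR. Blank controls and confirmed colonies let you credit the curve to your isolate.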